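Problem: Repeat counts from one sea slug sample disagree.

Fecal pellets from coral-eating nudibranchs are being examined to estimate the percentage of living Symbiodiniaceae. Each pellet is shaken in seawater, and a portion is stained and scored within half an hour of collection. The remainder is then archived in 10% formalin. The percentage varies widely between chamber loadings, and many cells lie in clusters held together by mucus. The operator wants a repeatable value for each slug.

Most people would first disperse the clusters and recount, and that is the correct remedy. Clumps load unevenly and can shield cells from dye.

Formalin enters the decision only when the material being scored has already been fixed. Workers may then abandon staining for intactness and probably overestimate viability, although trypan blue reportedly still distinguishes these algae after 10% formalin. Here only the leftovers are fixed, after scoring, so preservation cannot affect the counts.

Homogenize a fresh pellet for roughly five seconds, and run it through 120 µm and 20 µm mesh in turn. Add 20 µL of 0.4% trypan blue to every 30 µL of filtrate, allow five minutes, and resuspend just before loading. Total eight counts, then calculate 100 × brown/(brown + blue) for that slug.

If scatter persists, check that staining times match and count more cells, since small tallies give unstable percentages. Process healthy symbionts alongside the pellets to confirm that homogenizing is not itself turning cells blue.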